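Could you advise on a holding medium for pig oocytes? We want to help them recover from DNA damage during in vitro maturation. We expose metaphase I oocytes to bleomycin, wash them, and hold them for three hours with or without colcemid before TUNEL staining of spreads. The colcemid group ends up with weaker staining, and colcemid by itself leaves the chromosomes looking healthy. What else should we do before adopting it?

First establish whether the breaks have gone. In mouse oocytes, recovery from damage in nocodazole disorganises bivalents and lowers TUNEL despite persistent damage. Poor access for the labelling enzyme is the inferred explanation. Colcemid also removes microtubules, but your species and drugs differ, so this is a possibility to test. Your colcemid-only control cannot exclude it, because the disruption requires damage and spindle loss together.

1. Prepare undamaged, freshly damaged and recovered oocytes, each with and without colcemid. Divide every group between spreads and comet assays. The decisive group is the one damaged and then held in colcemid, since staining can work normally straight after damage.

2. Before measuring brightness, score the fractions of bivalents with normal cruciform shape and normal SMC3 and SMC4 axes, using untreated pig oocytes as your reference. Distrust TUNEL comparisons wherever structure differs.

3. Run alkaline comets, in which lysis makes enzyme access irrelevant. These also detect single-strand lesions, so include neutral comets for any claim about double-strand breaks.

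4. Within each replicate and assay, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged), using the matching controls for each medium.

5. Measure the chromosome-to-pole ratio of phosphorylated MDC1. In mouse oocytes, microtubules bring the CIP2A–MDC1–TOPBP1 repair complex from the poles to the chromosomes, so a blunted rise after damage would argue against improved repair. Add a taxol arm for contrast, as stabilised microtubules should limit structural disruption.

Credit colcemid with better repair only if the comets agree. Weak TUNEL with persistent tails and disordered bivalents means damage is going undetected. If structure is preserved and the assays match, you can keep using TUNEL. Until then, report reduced staining without concluding that repair is either better or worse.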